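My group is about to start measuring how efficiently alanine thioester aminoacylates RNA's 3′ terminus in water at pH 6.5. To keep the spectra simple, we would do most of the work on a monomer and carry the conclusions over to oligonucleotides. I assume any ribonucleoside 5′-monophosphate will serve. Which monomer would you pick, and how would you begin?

Pick unprotected adenosine. A 5′-phosphate monoester greatly reduces esterification at the 2′,3′-diol, presumably by raising its pKa, and would give you too low an estimate for RNA. The nucleoside reacts on a par with phosphodiesters and is hardly touched at its 5′-hydroxyl.

Outcomes differ across labs, so begin with parallel reactions of adenosine, 5′-AMP and a short RNA duplex at a measured pH of 6.5. Compare yields and sites. Stay with adenosine unless it differs markedly from the duplex or forms appreciable 5′-ester, in which case use the duplex.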